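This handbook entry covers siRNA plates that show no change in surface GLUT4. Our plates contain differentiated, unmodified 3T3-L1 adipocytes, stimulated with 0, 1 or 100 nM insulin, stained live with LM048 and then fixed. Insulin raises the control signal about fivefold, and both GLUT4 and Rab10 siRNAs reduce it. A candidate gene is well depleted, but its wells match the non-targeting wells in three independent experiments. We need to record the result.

Most people would compare the candidate with the non-targeting control and report no detectable effect, and that is correct here. Negative knockdowns need extra qualification when the readout is an added, tagged GLUT4, which can miss effects on the native transporter. These cells are unmodified and LM048 detects their own GLUT4, so no comparison between lines is needed.

1. Divide the candidate signal by the non-targeting signal at each insulin dose within each experiment, because staining intensity varies between days.
2. Report the mean ratio and its confidence interval across experiments, because the interval shows how large an effect could have gone unseen.
3. Show the GLUT4 and Rab10 controls alongside, because they establish that the stain is specific and that a trafficking defect is detectable.
4. State the extent of depletion, because remaining protein or a paralogue could still support the function.
5. Record that this knockdown did not detectably alter endogenous surface GLUT4 under these conditions, and move to the next candidate, because the protein of interest has been measured directly.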